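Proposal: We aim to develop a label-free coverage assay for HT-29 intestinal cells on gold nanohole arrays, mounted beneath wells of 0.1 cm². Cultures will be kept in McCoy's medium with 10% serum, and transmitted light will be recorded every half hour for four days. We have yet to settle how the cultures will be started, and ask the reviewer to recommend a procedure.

Review: Nanohole arrays belong to the family of sensors whose sensitivity dies away just above the surface. Throughout that family, an object's contribution depends on how closely and broadly it settles. Should your cells remain as a few rounded clusters, the arrays would under-report them, and you might abandon a workable device as too insensitive.

I would borrow from Caco-2 on gold nanocups. There, relying on serum and bare gold can cost signal, and polyethyleneimine (PEI) can do better than that, poly-L-lysine or collagen IV. Laboratories disagree on this, and your cells and arrays are different, so treat it as a lead to be tested.

Run those surfaces side by side, with a PEI series spanning 100 µg/mL. Coat for two hours at 37°C, remove the toxic excess with two sterile water washes, and then record baselines in medium. Caco-2 tends to read stably at 20,000 cells in a 96-well format and sparsely at half that, so bracket roughly 6,000 in your smaller wells. Keep the lowest PEI dose that gives a saturated, reproducible signal from healthy cells, provided it beats bare gold.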